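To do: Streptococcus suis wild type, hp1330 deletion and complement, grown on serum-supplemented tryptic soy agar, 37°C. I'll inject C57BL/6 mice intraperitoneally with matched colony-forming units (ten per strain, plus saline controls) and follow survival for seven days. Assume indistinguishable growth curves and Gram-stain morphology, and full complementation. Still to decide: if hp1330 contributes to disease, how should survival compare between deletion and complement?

Survival reflects the bacterial load delivered, its persistence and the inflammation it provokes, so consider what could separate the groups if hp1330 did nothing in the host. A whole streptococcal chain gives one colony, meaning that matched colony counts could conceal unequal cell numbers. However, a dose error large enough to shift survival substantially would probably need a severalfold difference in chain length, which should show on your Gram stains. With indistinguishable morphology and growth, that is unlikely. An unrelated mutation or polar effect could also weaken the deletion strain, but full complementation argues against both. Without a gene effect, you would therefore expect three similar curves.

If hp1330 contributes to disease, mice given the deletion should survive longer, or in greater numbers, than those given the complement. The complement should resemble wild type, and saline controls should all survive. Much of the separation will probably appear in the first few days. Ten mice per group will reveal a large effect, so overlapping curves would not exclude a modest one. Attenuation with rescue would support a role in virulence, though survival alone cannot distinguish better bacterial clearance from less damaging inflammation.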